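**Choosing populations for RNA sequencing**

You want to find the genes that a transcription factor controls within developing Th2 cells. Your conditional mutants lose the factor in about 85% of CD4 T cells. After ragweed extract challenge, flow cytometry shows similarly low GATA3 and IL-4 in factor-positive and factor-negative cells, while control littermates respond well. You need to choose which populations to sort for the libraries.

Sort mutant and control donor cells from mixed bone marrow chimeras, after confirming that the control donor responds.

**Reason.** Your factor-positive cells are impaired too, possibly because the deleted majority supplies too little IL-4. Sequencing the existing populations could compare two undifferentiated groups and miss the very genes you want.

**Remedy.** Transplant equal amounts of CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 mice. The expected intact fraction is one minus the product of mutant share and deletion efficiency, here about 58%. Challenge after eight weeks or more. Stain an aliquot for GATA3 and IL-4, ideally alongside control-only chimeras. Sort live single CD4 T cells by donor, excluding host cells and, where feasible, mutant cells retaining the factor. Pair the samples by mouse in the expression analysis.

**Before ordering libraries.** Proceed if mutant cells lag beside strong controls, since that difference is intrinsic, although the affected genes need not be direct targets. If both donors respond, the original defect was probably environmental. If neither does, repeat with less mutant marrow.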